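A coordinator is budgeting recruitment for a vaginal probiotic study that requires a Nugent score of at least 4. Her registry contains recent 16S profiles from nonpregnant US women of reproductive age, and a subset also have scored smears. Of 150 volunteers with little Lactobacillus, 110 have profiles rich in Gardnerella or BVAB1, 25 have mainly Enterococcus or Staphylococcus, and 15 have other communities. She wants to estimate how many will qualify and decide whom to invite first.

Eligibility is decided on a slide, so the estimate must follow from how slides are scored.

The Lactobacillus component depends on rods per field: none earns four points, while one to four earns two. Cocci add nothing. Sequencing instead divides each taxon's reads by the total, so a small fraction cannot distinguish absent rods from outnumbered ones. It follows that low Lactobacillus abundance does not guarantee four points, and counting all 150 volunteers as eligible is unjustified.

Indeed, Enterococcus and Staphylococcus communities most often score 0–3. Whether outnumbered rods explain this is untested, so the link from profile to score must come from paired observations.

1. Define groups that stay fixed between datasets. Match taxon names to VALENCIA and compare sample proportions p with each centroid q using θ = Σpq / (Σp² + Σq² − Σpq). Select the maximum and inspect weak or almost tied matches. Lacking centroids, use dominant taxa provisionally.

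2. Avoid averaging unlike groups. Split IV-C into mixed C0, Streptococcus C1, Enterococcus C2, Bifidobacterium C3 and Staphylococcus C4.

3. For each subtype s, calculate f(s), the fraction of blindly read paired smears scoring at least 4. Count women as well as smears so that frequent donors do not dominate. Recheck discordant slides for rods and cocci separately, and confirm the boundaries behind any category labels.

4. If N(s) volunteers belong to subtype s, they should yield about N(s) × f(s) eligible women. The expected total is therefore Σ N(s) × f(s), provided their communities have not changed by screening.

5. Invite the 110 women with Gardnerella or BVAB1 first. Treat ineligibility as the likeliest outcome for the 25 with C2 or C4 profiles, and the other 15 as uncertain. Use pH only as corroboration.

Rare subtypes supply few pairs, so she should budget for a range and update it as screening smears arrive. Failing to qualify does not establish vaginal health.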